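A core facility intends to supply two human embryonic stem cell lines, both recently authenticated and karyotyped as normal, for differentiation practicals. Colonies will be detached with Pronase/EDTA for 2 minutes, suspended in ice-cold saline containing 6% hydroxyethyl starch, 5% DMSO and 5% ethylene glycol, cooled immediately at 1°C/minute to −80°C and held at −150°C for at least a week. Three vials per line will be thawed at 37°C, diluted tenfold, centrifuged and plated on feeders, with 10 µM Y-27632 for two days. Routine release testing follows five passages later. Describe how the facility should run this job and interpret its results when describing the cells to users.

Your method combines two penetrating cryoprotectants with an extracellular polymer, slow cooling and ROCK inhibition, which suits small clumps of these cells. Storage at −150°C keeps them below the glass transition.

The question worth weighing is whether the recovered cultures could differ genetically from the starting stock. Brief, cold exposure to 5% DMSO and 5% ethylene glycol is unlikely to cause lasting chromosome changes, and freezing injury mostly kills cells outright. Selection of an existing variant is possible, but a rare clone would need a severe bottleneck or a very large advantage to dominate after one thaw and five passages. With recently karyotyped lines, that is unlikely.

I would run the job as planned. Keep the Pronase step timed, start cooling promptly, dilute immediately after thawing, and record recovery and colony morphology for each vial. At passage five, perform the usual release tests for identity, sterility, mycoplasma, pluripotency markers and karyotype. Expect both lines to recover and remain undifferentiated and karyotypically normal. If they pass, describe them as authenticated, cryopreserved lines suitable for differentiation practicals, with a normal karyotype at the stated passage and assay resolution. Extra genomic testing is warranted only if recovery is unusually poor or growth changes.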